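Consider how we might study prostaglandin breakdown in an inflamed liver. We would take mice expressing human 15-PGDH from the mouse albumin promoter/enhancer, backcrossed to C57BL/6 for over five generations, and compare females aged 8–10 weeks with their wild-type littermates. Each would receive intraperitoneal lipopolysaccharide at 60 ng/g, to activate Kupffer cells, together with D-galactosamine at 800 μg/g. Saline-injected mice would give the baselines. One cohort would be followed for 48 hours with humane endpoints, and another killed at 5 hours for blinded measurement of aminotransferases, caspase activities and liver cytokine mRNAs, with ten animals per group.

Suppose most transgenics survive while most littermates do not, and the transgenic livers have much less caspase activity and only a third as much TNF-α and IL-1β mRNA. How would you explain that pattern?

We would conclude that 15-PGDH in hepatocytes protects the mice, most likely by damping the inflammatory response of neighbouring Kupffer cells, so that less TNF-α is available to trigger apoptosis.

In this model, lipopolysaccharide drives Kupffer cells to release TNF-α, while galactosamine depletes uridine nucleotides in hepatocytes and blocks transcription of their survival genes. TNF-α then activates caspases and destroys the liver within hours. Less cytokine, less caspase activity and better survival therefore fit a single chain of events.

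We might wonder how a transgene confined to hepatocytes could alter cytokines made mainly by macrophages. The two cell types lie close together along the sinusoids, however, and prostaglandins and their metabolites pass readily between cells, so the Kupffer cells need not express the enzyme themselves. Simple removal of PGE2 is an unlikely explanation, because PGE2 generally restrains macrophage TNF-α production. We would instead favour the enzyme's product, 15-keto-PGE2, which can activate PPAR-γ and so oppose NF-κB-driven transcription.

That mediator remains a hypothesis, and reduced cell death could itself contribute to the lower cytokine levels at 5 hours. We would therefore measure hepatic 15-keto-PGE2 and the early TNF-α peak, at roughly 1–2 hours, before injury develops. We would then ask whether medium from transgenic hepatocytes suppresses the response of wild-type Kupffer cells to lipopolysaccharide, and whether a PPAR-γ antagonist removes that suppression.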